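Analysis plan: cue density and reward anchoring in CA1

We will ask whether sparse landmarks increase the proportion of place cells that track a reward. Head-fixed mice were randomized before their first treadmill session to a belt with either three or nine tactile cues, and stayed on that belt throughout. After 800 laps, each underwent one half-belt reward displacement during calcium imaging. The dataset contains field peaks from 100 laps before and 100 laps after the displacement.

Place-cell referencing can depend on environment order, with goal coding dominating a second belt despite matched training. Evidence is sparse and inconsistent across labs, so any extension involving belt transfers should test for it. Here, every mouse is measured in its first environment, and order cannot separate the groups.

We will therefore use the ordinary between-group comparison. For each mouse, we will calculate the proportions of retained fields that stayed, tracked the reward or were intermediate. Group differences, with confidence intervals across mice, will be attributed to the cue layout without additional sessions.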